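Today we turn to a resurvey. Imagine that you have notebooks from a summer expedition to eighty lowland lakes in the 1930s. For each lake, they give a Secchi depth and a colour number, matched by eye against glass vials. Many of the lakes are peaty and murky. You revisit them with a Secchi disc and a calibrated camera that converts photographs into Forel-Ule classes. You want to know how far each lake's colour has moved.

You will be tempted to subtract old from new. But could both instruments give the same answers? Your camera reports all 21 classes. The vials came in two sets, Forel for 1-11 and Ule for 12-21, and the expedition may have packed only the first without saying so. An unchanged class 17 lake would then seem at least six classes browner.

So check whether the notebooks numbered Ule vials separately, then pick out the turbid lakes, using a Secchi depth of 2 m or less as a rough start. Count them for each expedition year. Multiply by the share of comparable modern lakes reaching 12. That is roughly how many high readings the notebooks should hold. If you expect dozens and see almost none, treat that year as probably capped, particularly if 11s or blanks accumulate.

This evidence is indirect, and green blooms can be murky too, so check whether the same lakes jump past 11 at unchanged transparency in the same season.

Exclude capped years whole, since keeping just their clear lakes biases your baseline. If that removes the expedition, compare Secchi depths instead.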